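No current, no pump: that is the tempting verdict when a light-sensitive protein does nothing in a frog egg cell. But a fluorescent tag on its end can disable a perfectly good ion pump, perhaps by obstruction or poor delivery. Making something visible can make it fail.

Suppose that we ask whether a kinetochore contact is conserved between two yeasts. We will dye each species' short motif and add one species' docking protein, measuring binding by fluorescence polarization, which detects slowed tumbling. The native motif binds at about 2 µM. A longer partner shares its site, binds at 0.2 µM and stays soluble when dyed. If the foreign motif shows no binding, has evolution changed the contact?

That inference trusts a decorated molecule to speak for the original, although decorations alter how molecules stick to things. The foreign motif could be another silenced pump: dyes can make soluble peptides insoluble, for unclear reasons. Weak binding also gives little signal. Either could pass for evolutionary divergence.

Polarization can't do without a dye, so put it on the tighter partner. Confirm that tracer's solubility and affinity, then mix 20 nM with 0.21 µM protein. Add each motif undyed, reaching about 40 µM, or higher for a weaker binder. Require the native motif to displace the tracer, and only then judge the foreign one against it.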